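A fainter CRY1 band can belong to a clone in which added CRY1 is successfully repressing its targets. Feedback possibly cuts both native production and the partners that stabilise this clock protein. Had I picked clones for extra protein, I would have binned it.

My other reading concerned mammary progenitors grown singly in gel. Those making tiny clones go uncounted by eye, though replating finds them, so smaller clones masquerade as fewer progenitors. Both methods turn "not much signal" into "nothing there".

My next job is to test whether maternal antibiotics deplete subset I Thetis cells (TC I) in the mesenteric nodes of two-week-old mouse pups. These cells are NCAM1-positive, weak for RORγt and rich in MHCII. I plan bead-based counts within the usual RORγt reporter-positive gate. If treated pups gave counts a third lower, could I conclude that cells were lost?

I too would be judging existence by signal strength. The reporter is my band or visible organoid, and a TC I that merely dimmed would drop out like a small clone. I could report depletion with every cell still present.

So I couldn't conclude that. Even normally, this gate misses about 40–50% of TC I here, and RORγt fate mapping doesn't recover most of them. Doubling my counts won't help, since treatment might change the missing share.

I'll count lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells whatever their RORγt signal, check by sequencing that this gate holds in treated pups, and report the total and both reporter fractions for each animal.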